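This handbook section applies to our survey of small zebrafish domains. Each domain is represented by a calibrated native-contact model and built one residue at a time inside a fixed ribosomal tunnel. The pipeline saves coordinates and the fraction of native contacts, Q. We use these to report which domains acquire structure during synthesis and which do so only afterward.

1. Measure escape time after release, because it roughly indicates how slowly chains travel. Much shorter addition intervals can inflate Q, apparently through pileup.
2. Simulate your chosen interval and ten times that interval, using 30 to 50 independent runs apiece to estimate uncertainty.
3. Accept the shortest interval whose mean Q matches the slower curve throughout growth. Include domains that fold after release, since they also need time to move outward.
4. If faster growth raises Q, slow down. Pileup remains thinly supported, so check whether pausing growth removes the extra contacts.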